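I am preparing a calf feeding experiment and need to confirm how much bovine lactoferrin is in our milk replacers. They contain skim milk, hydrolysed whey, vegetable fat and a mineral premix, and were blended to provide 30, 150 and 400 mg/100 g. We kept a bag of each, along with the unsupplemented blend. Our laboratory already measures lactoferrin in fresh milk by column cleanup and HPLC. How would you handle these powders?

The natural first attempt is 0.2 M phosphate at pH 8, followed by heparin cleanup. It may be enough, but success with milk does not establish recovery from replacer. Laboratories differ widely on hydrolysed formula, sometimes losing about half, and nobody has established why. Your standard curve would not reveal such losses.

Spike the unsupplemented blend at your three levels, extract twice with warm buffer and pool. Percentage recovery is 100 × (spiked result − unspiked result) / amount added.

If it falls short of 90%, make fresh phosphate containing 2 M urea to loosen matrix interactions, 80 mM NaCl to limit nonspecific binding, 4 mM EDTA to sequester interfering metals and 0.16% Tween 20. Adjust to pH 6.0 last, because this mixture recovers less towards pH 8. Heparin binding tolerates that much urea. Include everything, since testing additives singly can hide their joint benefit. Consider two or three extractions for the diet below 100 mg/100 g.

The recipe rests on one laboratory's dairy work, so confirm that standards bind and rerun the spikes in your replacer.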